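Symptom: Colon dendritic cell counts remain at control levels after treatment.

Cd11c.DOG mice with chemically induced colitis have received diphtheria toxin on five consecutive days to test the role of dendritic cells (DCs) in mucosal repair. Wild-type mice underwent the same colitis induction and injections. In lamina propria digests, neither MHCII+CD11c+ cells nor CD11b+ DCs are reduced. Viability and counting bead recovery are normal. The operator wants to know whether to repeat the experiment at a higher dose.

Possible cause: Opposing changes may be cancelling within each gate. When CD11c-directed dosing continues through inflammation, CD64+ inflammatory DCs can increase enough to cover the whole loss of conventional DCs. Support comes from a single strain, lung model and time point, so use the following checks to find out whether the colon behaves similarly.

Action: Resolve the subsets before changing the dose.

1. Stain for XCR1, CD11b, Mgl2, CD64 and CD26. Identify macrophages with several markers, since a blanket CD64 exclusion loses the cells you need to see. Take particular care in colon, where many macrophages carry CD11c and MHCII.
2. Gate XCR1+ cDC1s. Within CD11b+ DCs, distinguish CD26-high cDC2s from CD26-low CD64+ inflammatory cells, then find the Mgl2+ cDC2s. Use colitic controls to place gates, as inflammatory cells may be Mgl2-dim.
3. Display each subset per colon and as a proportion, alongside the totals. Calculate its depletion as 1 − (mean count in transgenics / mean count in toxin-treated colitic wild types).
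4. Reconcile each parent gate with its parts. Its change must equal the sum of the non-overlapping subset changes, counting unassigned cells too.
5. Check toxin activity through cDC1s and plasmacytoid DCs, plus alveolar macrophages if lungs were saved. Some other macrophage populations may be spared.

Decision: If cDC1s and Mgl2+ cDC2s dropped while inflammatory DCs rose, depletion was masked and the flat totals do not justify more toxin. If the populations in step 5 persist, investigate genotype, toxin storage and delivery.

Reporting: State that DC composition changed, and record any macrophage loss. Toxin causes neutrophilia in this strain, so judge type 17 activity by T cell IL-17. Sample the colon-draining nodes, because tissue subsets can decline simply as inflammation settles. Use more selective models, such as Mgl2-DTR or Batf3-deficient mice, before crediting repair to one subset.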